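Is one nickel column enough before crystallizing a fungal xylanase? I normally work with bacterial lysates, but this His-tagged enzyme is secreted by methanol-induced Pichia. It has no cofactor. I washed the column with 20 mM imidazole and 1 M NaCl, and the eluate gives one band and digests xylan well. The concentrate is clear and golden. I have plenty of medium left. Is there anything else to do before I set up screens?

A xylanase without a cofactor should be colorless. Yours probably carries a Pichia pigment that binds proteins tightly, survives both of your washes and goes unseen on gels. Look for a broad absorbance peak around 400 nm. I can't say it would hinder crystallization, but you can try removing it with lauryldimethylamine N-oxide (LDAO). Don't substitute Triton X-100, which leaves the color behind.

Dialyze more medium against PBS and bind it to Ni-NTA. Using 20 mM Tris, 150 mM NaCl, pH 8.0 throughout, run 20 column volumes with 20 mM imidazole, **20 with 1% LDAO, and then 30 with no detergent**. Elute with 300 mM imidazole.

This comes from nanobody work and is untested for your enzyme, so start small alongside an untreated control. Compare xylanase activity and check the wash for escaped protein by gel. Scan equally concentrated eluates against elution buffer, aiming for no signal at 350–500 nm. Measure remaining LDAO as well, because detergent can affect crystal growth. If the enzyme dislikes LDAO, try hydrophobic interaction chromatography.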